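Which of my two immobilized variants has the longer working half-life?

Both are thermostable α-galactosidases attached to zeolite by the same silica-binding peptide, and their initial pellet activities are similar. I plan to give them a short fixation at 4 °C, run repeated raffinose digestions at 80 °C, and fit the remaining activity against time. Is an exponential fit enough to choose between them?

Crosslink both with 10% glutaraldehyde first, for 1.5 hours at pH 6 and 4 °C. The familiar 0.5% can leave half or so of the enzyme held only reversibly, and your fit would confuse detachment with inactivation.

The dose is not proven for every enzyme, so wash and challenge each variant with 1 M betaine beside an unfixed control. Proceed when the fixed particles stay active and only the controls release enzyme. Then, if log activity falls linearly with heated time, compare half-lives as ln(2)/k, where k is the decay constant.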